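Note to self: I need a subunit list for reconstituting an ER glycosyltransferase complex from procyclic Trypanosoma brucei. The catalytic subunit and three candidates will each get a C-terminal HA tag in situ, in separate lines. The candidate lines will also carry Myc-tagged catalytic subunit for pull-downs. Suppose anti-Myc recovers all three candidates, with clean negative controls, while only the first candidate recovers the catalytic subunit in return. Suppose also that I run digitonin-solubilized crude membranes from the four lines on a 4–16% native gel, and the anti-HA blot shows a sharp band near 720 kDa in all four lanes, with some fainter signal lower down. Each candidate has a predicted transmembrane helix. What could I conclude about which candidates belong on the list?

Anti-Myc brings down all three candidates with clean controls, so each has some association with the catalytic subunit. Only the first works in reverse. With a shared band near 720 kDa, it is tempting to list all three and blame the failed pull-downs on the tags.

Those failures alone don't trouble me much, though evidence on genuine subunits co-precipitating in only one direction is mixed. An HA tag can be buried in an assembled complex, and a candidate made in excess may be mostly free. Transmembrane helices could encourage association in digitonin, but real subunits would have them too, so they don't separate the possibilities.

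If the second and third candidates nevertheless proved not to be subunits, how would they have produced that band? Perhaps they never did. All four lanes contain crude membranes probed with the same antibody, and none comes from untagged cells. Procyclic membranes are rich in large mitochondrial complexes, including ATP synthase, which can run in this region. An abundant complex binding antibody weakly could give a sharp, identical band everywhere, although labs differ on whether anti-HA alone produces such a band. The clean pull-down controls don't exclude this, because they test washed eluates under different conditions.

That explanation seems a serious risk. If the dominant band really contained most of each candidate bound to the catalytic subunit, excess free protein would no longer explain the failed reverse pull-downs, and I would need something like two inaccessible tags. If the band is background, the fainter signals below could be the actual tagged proteins, and the asymmetry is unsurprising. Even a tag-dependent band would establish only similar migration.

I would therefore list the catalytic subunit and the first candidate, and record the other two as associated proteins of unresolved membership, giving the 720 kDa band no weight yet. Before building constructs, I would repeat the native blot beside equally loaded untagged parental membranes. For whatever signal proves tag-dependent, I would then ask whether anti-Myc depletion removes it from the candidate extracts relative to mock depletion, promoting a candidate if its discrete band disappears. I am fairly confident about the first candidate, and quite sure the present gel cannot settle the other two.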